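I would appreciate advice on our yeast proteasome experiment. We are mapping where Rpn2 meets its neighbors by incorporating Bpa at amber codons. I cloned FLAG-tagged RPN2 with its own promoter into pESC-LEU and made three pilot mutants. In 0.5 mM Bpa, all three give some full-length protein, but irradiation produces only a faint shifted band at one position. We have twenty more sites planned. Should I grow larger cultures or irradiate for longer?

I would change the backbone before trying either. The LEU2 region of pESC-LEU includes a leucine tRNA gene reported to interfere strongly with Bpa incorporation. More light cannot produce Bpa cross-links from protein that lacks Bpa, and a full-length band does not tell you which amino acid went in.

1. Locate tRNA3-Leu in the sequence, beginning 463 nucleotides ahead of the LEU2 start codon. Your map may omit it.
2. Work in the empty vector to avoid cutting RPN2. Confirm that HpaI and SfoI each cut once, excise the piece between them, and close the purified backbone by blunt ligation.
3. Sequence across the join, verify leucine-independent growth, and transfer your parent and pilot inserts.
4. Blot cultures grown with and without Bpa to assess readthrough. Require a Bpa- and light-dependent shift at a known contact before building the other twenty.

Neither the mechanism nor the exact size of this effect is known, and your sites might simply lie too far from a partner. Running your faintly positive mutant on the old and new backbones together will show how much the repair helps.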